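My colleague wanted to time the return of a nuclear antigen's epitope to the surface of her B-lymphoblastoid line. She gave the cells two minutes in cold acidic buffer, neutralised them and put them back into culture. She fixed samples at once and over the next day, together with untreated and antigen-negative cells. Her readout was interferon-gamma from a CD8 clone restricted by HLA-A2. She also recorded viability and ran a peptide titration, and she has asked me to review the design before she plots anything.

A brief acid wash is the usual approach, and its weakness is that it may leave class II epitopes in place. With a CD4 clone, leftover complexes could then be mistaken for rapid recovery. In that case I would ask for 20 minutes on ice in citrate/phosphate at pH 3.1, which can remove recognition of both classes from lymphoblastoid cells and leave them able to present again.

Her clone, though, sees its peptide on HLA-A2, a class I molecule. Class I complexes are readily disrupted by a wash of one to three minutes, and any class II remaining on the cells is irrelevant to this clone. Her treatment suits her question, and she has no reason to repeat it with a longer exposure.

She should proceed as planned. At each time she should calculate (treated − background)/(untreated − background), taking background from the antigen-negative cells. The ordinary checks apply: the first value should be near zero, the cells should remain viable, and responses should be below saturation. The rise can then be read as class I replenishment.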